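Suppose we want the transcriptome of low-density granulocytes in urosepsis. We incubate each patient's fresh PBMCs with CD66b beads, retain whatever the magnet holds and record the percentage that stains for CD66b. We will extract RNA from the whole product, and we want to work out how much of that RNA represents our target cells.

Beads can capture weakly labeled cells, so in sepsis CD66b-low CD14⁺CD15⁻ monocytic cells can accompany CD66b-high granulocytes. Measured purity is therefore G + M, the granulocytic and monocytic percentages combined. A sum cannot reveal G, so a second marker is required.

Stain every product for CD14 alongside CD66b, count both populations among live singlets and calculate f = M/(G + M). If monocytic cells yield r times as much RNA each, their RNA share is fr/(fr + 1 − f). Illustrative values of f = 0.2 and r = 4 give half. Real proportions remain uncertain, so measure f, and sort CD66b-high CD14⁻ cells for granulocyte-specific RNA.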